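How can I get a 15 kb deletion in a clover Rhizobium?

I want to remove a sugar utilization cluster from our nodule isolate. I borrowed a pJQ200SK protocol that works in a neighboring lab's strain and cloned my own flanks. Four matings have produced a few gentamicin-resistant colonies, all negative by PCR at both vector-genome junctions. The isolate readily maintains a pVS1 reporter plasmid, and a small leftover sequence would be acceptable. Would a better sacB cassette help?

It would not, because sacB helps with the second crossover and you have no sign of the first. Your vector must integrate before it is lost, and success in a related strain does not guarantee that. Use a donor that stays around longer.

1. Plate untransformed cells on candidate antibiotics, since natural resistance can imitate success. I will assume spectinomycin works. Also check growth on M9 with sucrose, as rhizobia may need vitamins or another minimal medium.
2. Take a pVS1 backbone without T-DNA borders. Place sacB, a separate resistance gene and eforRed outside the homology arms.
3. Clone roughly 1 kb from each side of the cluster. Between these arms, insert spectinomycin resistance plus sfGFP, enclosed by two FRT sites facing the same way.
4. Electroporate, and try 100 µg/mL spectinomycin for three days at 28°C. Growth only shows that the plasmid arrived.
5. Give about eight colonies their own overnight liquid cultures without antibiotics. Skipping this can leave too few plasmid-free cells.
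6. Spread on minimal medium containing spectinomycin and 10% sucrose, which demands retention of the cassette and loss of the backbone.
7. Choose green colonies with no red, restreak on that medium, and wait for color to develop. Red ones still carry the backbone, and they may be common when recombinants are rare.
8. Verify replacement using primers beyond both arms.
9. Introduce an unstable Flp plasmid and look for loss of green and a smaller amplicon. Grow without antibiotics, then replica-plate to confirm that this plasmid has gone too. One FRT site remains.
10. Sequence the genome, and compare growth on your sugar with the parent's.

This approach comes from Agrobacterium, where support is still thin and recombination rates are unknown. Run a pilot through step 8 to learn whether it works in your isolate.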